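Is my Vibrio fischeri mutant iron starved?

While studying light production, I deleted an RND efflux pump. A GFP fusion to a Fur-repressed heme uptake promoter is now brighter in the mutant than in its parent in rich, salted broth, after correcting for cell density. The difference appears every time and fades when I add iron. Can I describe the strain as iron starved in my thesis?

The detail that matters is that you deleted an efflux pump, which can disturb the envelope as well as iron handling. In Vibrio cholerae grown in LB, efflux loss activates the Cpx stress response, apparently through retained siderophore. CpxR then induces the heme receptor gene hutA while other Fur targets stay level. Extra iron turns Cpx off too, presumably by repressing siderophore production, so your fading signal fits either cause.

That evidence comes from one background of another species. You need to establish what controls your own promoter, as follows.

1. Choose at least three more Fur-repressed promoters from separate operons. Assay them beside your fusion in the same broth and growth phase, and divide each mutant value by the parental value. Starvation should lift them together.
2. Delete cpxR from both parent and mutant, and repeat the measurements in all four strains. These first two steps carry most of the answer.
3. Use a cpxP fusion to see whether Cpx is actually more active in the mutant.
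4. Confirm that the fusions can detect shortage, including without cpxR. Try about 130 µM dipyridyl for an hour, with and without equimolar iron, adjusting the dose for your broth. The deletion matters here because chelation can itself activate Cpx.
5. Compare growth in low-iron and iron-supplemented medium, with siderophore synthesis intact and deleted. If stopping synthesis cures a defect, suspect harm from retained siderophore rather than failed uptake.

If the other promoters are flat and your increase vanishes without CpxR, attribute it to Cpx and report no evidence of iron limitation in this broth. If several stay elevated without CpxR, Fur derepression is supported. A lone increase that survives the deletion suggests some other regulator. For now, your thesis can say that expression is increased and iron status is undetermined.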